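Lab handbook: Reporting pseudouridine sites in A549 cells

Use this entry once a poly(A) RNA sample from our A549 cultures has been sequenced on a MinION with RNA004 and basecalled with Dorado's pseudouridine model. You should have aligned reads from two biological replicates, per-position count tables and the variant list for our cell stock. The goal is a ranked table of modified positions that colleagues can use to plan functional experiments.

1. **Switch off any U-to-C mismatch requirement.** This matters most. RNA004 largely removes the miscall that identified pseudouridine on RNA002, so even a lenient filter can reject fully modified sites. Do not use this entry for RNA002 runs.

2. **Remove known variants and count valid reads.** These match the reference and are classified as modified or canonical, and you need at least 20. Never add C calls to the modified count, since variation or mismapping could explain them.

3. **Extract the reference 9-mer centred on each site.** The pore model covers nine bases, so background depends on this context.

4. **Measure each 9-mer's false-positive rate.** Use unmodified in vitro transcribed RNA with the same model and thresholds, because any calls there are errors. Without it, label the table provisional.

5. **Calculate modified reads ÷ valid reads, minus that rate.** Keep and rank sites reaching 20%. Calls that background explains are probably artefacts.

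6. **Estimate chance passes.** Multiply the binomial probability of passing at the control's rate by the number of positions screened. Rare events accumulate across a transcriptome, and systematic errors come on top of these.

7. **Mark doubtful sites as uncertain.** Low coverage, low-complexity sequence or another putative modification within five bases makes a call harder to interpret. High mismatch with little Dorado signal needs separate testing.

8. **Award high confidence only with independent support.** Chemical mapping in A549 qualifies. Compare replicates, but remember that they can repeat the same mistake. Overlap with chemical maps can be small for unresolved reasons, so absence does not prove an artefact.

9. **Test key sites with matched modified and unmodified oligonucleotides.** Other groups have had mixed results, and the synthetic evidence covers only a few fully modified contexts. Partial occupancy may be mismeasured, and some contexts may still miscall strongly.

10. **Recalibrate whenever the model changes.** The old background rates may no longer hold.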